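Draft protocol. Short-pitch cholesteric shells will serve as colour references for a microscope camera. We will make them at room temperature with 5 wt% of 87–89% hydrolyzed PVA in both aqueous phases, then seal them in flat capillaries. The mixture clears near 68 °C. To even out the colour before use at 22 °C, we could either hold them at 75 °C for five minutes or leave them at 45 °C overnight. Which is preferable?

Comments. These treatments look like faster and slower versions of one process, but only one takes the material out of its phase and back. Crossing that boundary changes what the stabilizer is attached to, and protection established beforehand may not last through the return.

The 75 °C hold makes the shells isotropic. The PVA's acetate groups may then enter the liquid, only to be evicted on cooling and leave the interface patchy, although this remains a hypothesis. Saving a night could cost the batch.

At 5 wt%, 80–89% hydrolyzed PVA allows shells that survived heating to rupture within seconds of regaining cholesteric order. Grades of 98–99+% prevent this in the mixtures examined so far, and remove most or all of the anchoring change near clearing. Even intact shells, however, return with randomly oriented helices and make poor colour references. Take the overnight route.

1. Measure the clearing onset, approaching at about 0.3 K/min, and confirm that 45 °C is well below it.
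2. Keep the present PVA, and produce and anneal the shells without ever clearing them.
3. Check a small sample for survival and uniform colour, and anneal longer if needed.
4. If another use requires clearing, make a separate batch with 5 wt% of at least 98% hydrolyzed PVA in both phases, dissolved at 90–95 °C, and count shells before and after a trial cycle.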